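What do these two papers have in common? In one, a second substrate meant to hurry a compound out of cells through the transporter OCT1 can delay it instead. Possibly the newcomer builds up inside and occupies the site from which the compound would leave.

In the other, the enzyme Cas12a detects its target more slowly when unrelated DNA is around, probably because near-matches detain it. Each time, a protein seems to be occupied by molecules that nobody is measuring, and the measured reaction falls behind.

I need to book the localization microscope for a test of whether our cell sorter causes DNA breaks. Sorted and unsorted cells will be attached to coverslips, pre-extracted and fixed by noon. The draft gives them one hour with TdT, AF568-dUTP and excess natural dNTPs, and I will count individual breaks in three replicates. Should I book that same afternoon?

TdT is my shared protein, and natural nucleotides are the unmeasured molecules. They apparently go onto DNA much faster than the bulky dye, so some ends would probably finish with completely dark tails. My counts would be low, and modest sorter damage could escape notice. More replicates would only repeat the undercount.

Ordinary TUNEL conditions won't do for single breaks, and changing them changes the booking. I'll mix 50 µM AF568-dUTP with 10 µM total dNTPs and incubate for about 12 hours at 37 °C, dark and well humidified. Starting at eight in the evening means washing at eight the next morning, so I'll book day two. Beforehand, I'll vary time and dNTPs on identically damaged cells, to see whether counts have levelled off with the no-TdT control still low.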